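Dear Anjali,

Electrode grids are used to time waves crossing the brain. A coarse grid overstates their speed, especially when they are convoluted, probably because opposing local gradients average away. One condition can thus seem faster just because its waves are more complex. Measuring everyone identically doesn't help when the measure answers to a second property.

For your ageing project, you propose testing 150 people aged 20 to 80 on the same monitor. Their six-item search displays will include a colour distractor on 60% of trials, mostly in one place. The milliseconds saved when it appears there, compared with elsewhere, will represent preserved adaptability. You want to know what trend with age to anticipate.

Milliseconds saved answer to a second property as well, namely milliseconds at stake. Read adaptability for wave speed, and attentional capture for complexity. If your older volunteers lose more time to distractors, their scores could stay level or even climb while their learning declines, and you would call it preserved.

Part of any such suppression score is capture, so treat the 40% of trials without a distractor as essential data. They provide the baseline against which rare-location slowing is measured. Model the three conditions hierarchically, with correlated participant effects and age included, and give the age correlation both raw and with capture partialled out. Be wary, too, of a respectable reliability coefficient, which in this task may come from a few extreme volunteers. Identify bivariate outliers across split halves, and rerun the reliability and age analyses without them.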